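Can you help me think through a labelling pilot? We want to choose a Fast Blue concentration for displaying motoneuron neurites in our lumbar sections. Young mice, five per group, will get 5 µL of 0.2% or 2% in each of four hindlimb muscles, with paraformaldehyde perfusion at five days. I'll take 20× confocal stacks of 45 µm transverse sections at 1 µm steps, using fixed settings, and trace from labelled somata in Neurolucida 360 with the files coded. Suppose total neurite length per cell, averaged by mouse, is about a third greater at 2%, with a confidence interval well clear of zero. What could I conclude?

Traced length depends on how far enough dye extends along a process to make it visible. A higher Fast Blue concentration should load motoneurons more heavily and bring thin, distal branches above the detection threshold. Extra length therefore points to better filling, and gives no reason to think that the neurites grew. Since you are choosing a concentration for display, visibility is exactly what you want to measure.

A 45 µm section cuts off much of a motoneuron's dendritic tree, but it does so in both groups and would tend, if anything, to limit the advantage of better filling. Injection volume, survival time and imaging settings are matched, the tracing is blind, and averaging by mouse gives you the right unit of replication.

You could conclude that 2% Fast Blue reveals about a third more traceable neurite per labelled motoneuron than 0.2%, in these sections at five days. Of the two concentrations, use 2%.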